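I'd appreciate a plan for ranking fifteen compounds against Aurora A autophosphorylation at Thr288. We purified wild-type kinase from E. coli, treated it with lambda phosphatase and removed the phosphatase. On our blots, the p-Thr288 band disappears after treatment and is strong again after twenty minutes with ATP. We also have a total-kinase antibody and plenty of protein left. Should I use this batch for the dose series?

A hasty ranking could understate potency by reading the blots after the vehicle reaction has plateaued, allowing inhibited samples to catch up. Run a short time course, choose a point where signal is still rising steadily, and use your present batch.

Special protein preparation matters when a site is phosphorylated only during folding. That happens at DYRK1A Ser97, where stripped mature enzyme stays blank and a Y319E mutant expressed at 6 °C provides a responsive substitute. Your band returns with ATP, so mature Aurora A performs the reaction you want to measure, and dephosphorylated wild type is appropriate.

Preincubate equal amounts with each dilution series, holding DMSO constant, and start every reaction with the same ATP concentration. Include vehicle and no-ATP controls on each gel. Stop with SDS sample buffer, then quantify p-Thr288 and total kinase within the linear detection range. Compute (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal), fit four-parameter logistic curves, and rank the compounds by IC50 across independent repeats.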